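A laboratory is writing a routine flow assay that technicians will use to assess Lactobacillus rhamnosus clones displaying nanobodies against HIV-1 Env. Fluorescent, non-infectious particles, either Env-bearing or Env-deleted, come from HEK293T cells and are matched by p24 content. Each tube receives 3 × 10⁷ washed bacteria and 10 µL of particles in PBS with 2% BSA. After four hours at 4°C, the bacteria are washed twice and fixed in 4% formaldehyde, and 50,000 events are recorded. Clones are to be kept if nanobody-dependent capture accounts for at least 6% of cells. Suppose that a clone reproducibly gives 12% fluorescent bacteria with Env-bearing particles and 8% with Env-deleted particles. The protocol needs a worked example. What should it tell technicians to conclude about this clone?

The tempting example is 12% minus 8%, giving 4% and a rejected clone. Before writing that down, I want to know whether the 8% really represents what the Env-bearing particles would do without the nanobody.

Counting noise is no concern with 50,000 events and a reproducible result. BSA, the cold incubation and the washes are common to both tubes, as is any autofluorescence from fixation. Bacterial chains can make one event represent several cells, but that also applies to both. Matching by p24 gives roughly equal particle input, although it does not guarantee equal brightness or stickiness.

That leaves the particles themselves. Env is your intended target, but it is also a large, heavily glycosylated part of the particle surface. Lactobacilli carry adhesins and polysaccharides, so Env could promote attachment with no nanobody involved. Conversely, deleting it could change access to the lipids and HEK293T proteins in the membrane and make the control particles stickier. I can't tell whether either happens here, but your comparison changes the particle, whereas your criterion asks what the nanobody contributes.

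Would that uncertainty alter the decision? Suppose bacteria without a relevant nanobody gave 2% with Env-bearing particles. Your clone would then have 10 points of nanobody-dependent capture and pass. If they gave 11%, it would have only one point and fail. Both hypothetical results are compatible with your 12% and 8%, so the four-point difference is neither a dependable estimate nor an upper limit. The 8% background is too large, relative to your cutoff, to accept on trust.

I would have the worked example say: "This clone shows four percentage points more binding with Env-bearing particles, but nanobody-dependent capture has not been determined. Hold the clone and test it alongside the same strain displaying an irrelevant nanobody, using the same Env-bearing preparation. Keep it if it exceeds that control by at least six points, which for a clone at 12% means a control of 6% or less." I am confident that these two readings alone cannot classify the clone, and it could still go either way.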